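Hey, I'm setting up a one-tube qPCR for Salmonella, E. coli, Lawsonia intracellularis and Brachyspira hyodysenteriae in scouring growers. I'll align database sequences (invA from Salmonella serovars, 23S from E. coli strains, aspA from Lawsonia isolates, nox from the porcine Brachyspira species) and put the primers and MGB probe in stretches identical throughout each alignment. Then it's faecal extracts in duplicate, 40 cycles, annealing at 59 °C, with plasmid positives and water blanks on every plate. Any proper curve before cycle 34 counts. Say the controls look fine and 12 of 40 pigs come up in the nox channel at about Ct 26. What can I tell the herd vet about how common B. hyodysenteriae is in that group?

The signal begins with spirochaetes shed from the colon. Growers may carry B. hyodysenteriae, but also B. pilosicoli, B. hampsonii, B. intermedia and the largely harmless B. innocens and B. murdochii. All have nox, and extraction recovers their DNA together. Some is lost and inhibitors may carry over, but that would hide weak positives and would not create curves at Ct 26.

At amplification, only the primers and probe can separate those species. Here they are placed in stretches identical across the porcine Brachyspira alignment, so the differences needed for identification have been deliberately excluded. An MGB probe cannot discriminate where there is no mismatch. Every aligned species will feed the same channel, and plasmid positives and water blanks will still look perfect. Other Brachyspira are common enough in growers to account for some or all of the twelve.

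The pooled oligonucleotides might also recognise unrelated organisms. That would require two suitably placed primer sites and a probe site between them, efficient enough to give Ct 26 in twelve animals. This is unlikely, and the signal is very probably real Brachyspira DNA.

The vet can therefore be told that 12 of 40 sampled pigs, or 30%, were shedding detectable Brachyspira of undetermined species. The number positive for B. hyodysenteriae could be anywhere from zero to twelve, so this is neither a prevalence for that species nor a diagnosis of swine dysentery. The twelve extracts should be retested with a validated species-specific PCR, ideally also covering B. hampsonii and B. pilosicoli, with selective anaerobic culture of fresh faeces if dysentery is suspected. For future runs, the nox assay should target sites conserved within B. hyodysenteriae but different in its relatives, and be checked against their DNA.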